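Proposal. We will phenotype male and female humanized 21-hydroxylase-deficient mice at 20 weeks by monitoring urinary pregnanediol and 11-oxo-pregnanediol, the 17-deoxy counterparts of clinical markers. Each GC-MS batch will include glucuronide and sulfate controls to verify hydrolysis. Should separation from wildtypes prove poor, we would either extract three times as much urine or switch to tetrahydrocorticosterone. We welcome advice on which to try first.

Review. Incomplete deconjugation would ordinarily be the first suspect, but your controls would expose it. I would question the decision to infer one species' metabolites from another's. If an animal modifies a precursor further than expected, the product moves to a new mass, and greater sensitivity at the old mass won't recover it.

Mice do this to progesterone through extensive hydroxylation. Your two targets might work, but if they disappoint, more urine may only persuade you that the phenotype is mild. Tetrahydrocorticosterone would help with females alone, being undetectable in males of either genotype.

Please replace both fallbacks with a full-scan search, preferably from the first batch onward, for tetrahydroprogesterone with three extra hydroxyls. Their positions are tentatively 6, 11 and 16, and the compound distinguishes mutants in both sexes. Compare same-sex groups, starting from the calculated methyloxime-trimethylsilyl ions at m/z 683, 652 and 562. Verify the whole spectrum and retention index, then rebuild the targeted method around that peak.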